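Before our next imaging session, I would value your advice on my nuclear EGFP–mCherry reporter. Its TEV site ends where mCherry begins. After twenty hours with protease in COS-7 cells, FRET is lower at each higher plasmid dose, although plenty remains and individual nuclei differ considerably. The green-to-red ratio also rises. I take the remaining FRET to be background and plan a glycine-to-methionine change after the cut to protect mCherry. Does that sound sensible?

That background is probably uncut reporter. The dose dependence and scatter indicate that twenty hours has not finished the reaction, most likely because mCherry's fold hinders the protease. Methionine passes in vitro tests, but at a site this slow it could push FRET almost back to control levels.

Leave the glycine alone and build in a charged spacer of approximately ten residues, such as a FLAG epitope, just ahead of mCherry. This one edit can deliver nearly total cleavage and retain the red fragment.

At the session, image both constructs at a shared protease dose below saturation. Correct each nucleus's FRET efficiency E for bleed-through and direct acceptor excitation, then estimate the uncut fraction as R = E(with protease)/E(without protease). Adopt the new reporter if modest protease brings R close to zero in nearly every nucleus and the calibrated green-to-red ratio stays around one.

Experience with this fix is narrow, so that comparison matters. Degradation is also only a tentative explanation for your rising ratio, so include a well with proteasome inhibitor.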